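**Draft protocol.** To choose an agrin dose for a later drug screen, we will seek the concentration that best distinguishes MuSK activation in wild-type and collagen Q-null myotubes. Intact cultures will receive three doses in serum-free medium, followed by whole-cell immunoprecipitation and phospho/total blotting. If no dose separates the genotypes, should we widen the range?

**Comments.** The readout pools responders with nonresponders, which can bury a localised change. Geneticists likewise miss a regulator specific to one cell type when they test DNA sites from an entire tissue together.

Here only surface MuSK meets agrin. Collagen Q loss appears to shrink that pool without changing the total, masking higher activation per exposed receptor, so you could reject a useful dose. Before adding concentrations:

1. Tag parallel, unstimulated cultures with membrane-impermeable biotin, then quench, lyse and recover on streptavidin.
2. Blot recovered MuSK against transferrin receptor (S), and measure input MuSK (T).
3. Scale these and phospho/total (R) to wild type within each experiment.
4. Compare genotypes at each dose on both R and R × T/S, reporting S too.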